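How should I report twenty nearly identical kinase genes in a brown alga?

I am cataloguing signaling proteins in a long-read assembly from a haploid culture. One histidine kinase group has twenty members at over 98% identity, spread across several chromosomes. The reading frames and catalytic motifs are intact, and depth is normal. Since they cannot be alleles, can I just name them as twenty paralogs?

Work out the full repeated unit around those genes, and count it, before naming anything. Haploidy removes allelism, but a large DNA virus integrated many times could supply a host-like kinase with each insertion. Those copies would have normal depth and good motifs, and could even have introns.

Compare the loci with known endogenous viruses and repeats, then align their flanks. If the match continues through neighboring genes, build a consensus from BLASTN hits and walk outward to both ends. Aim for three loci throughout, and be ready for hundreds of kilobases. Look for viral polymerase, capsid and envelope genes using profiles, since ordinary searches can miss them.

Now map it back. Nonoverlapping matched length divided by consensus length estimates the element count, which should roughly equal half the element-host junctions. Is it near twenty, and is each kinase inside a copy? If so, and the element is viral, list them as virus-borne. Leave doubtful fragments unresolved.

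Nobody knows how common this inflation is. Kinases in ordinary algal sequence can be assessed as paralogs as usual.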